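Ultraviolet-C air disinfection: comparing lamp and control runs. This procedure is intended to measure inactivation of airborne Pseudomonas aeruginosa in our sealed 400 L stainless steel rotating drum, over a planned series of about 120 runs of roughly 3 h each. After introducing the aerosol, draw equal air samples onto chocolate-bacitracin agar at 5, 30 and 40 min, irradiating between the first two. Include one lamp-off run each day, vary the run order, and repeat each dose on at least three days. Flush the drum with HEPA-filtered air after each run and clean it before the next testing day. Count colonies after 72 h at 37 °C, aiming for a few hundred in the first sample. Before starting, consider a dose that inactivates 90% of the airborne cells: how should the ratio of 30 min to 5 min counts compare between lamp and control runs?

The ratio in lamp runs should be about one tenth of that in control runs. Sampling dilution, deposition and natural death lower the second count in both, and irradiation multiplies what remains by 0.1. For example, if a control falls from 300 to 150 colonies, a lamp run starting at 300 should fall to about 15.

Could live cells left on the walls carry over during so many runs? To distort the result, they would have to survive drying and return to the air in numbers rivalling the fresh aerosol. Micron-sized particles adhere strongly to steel, and slow rotation and sampling flows provide very little force to lift them. Flushing removes the cells still airborne, daily cleaning limits buildup, and varied run order keeps any residue from consistently favouring one condition. Carryover is therefore too small to alter the comparison.

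Divide each lamp ratio by that day's control ratio and average across days. Expect about 0.10, a one-log reduction, with some scatter from the small counts after irradiation.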